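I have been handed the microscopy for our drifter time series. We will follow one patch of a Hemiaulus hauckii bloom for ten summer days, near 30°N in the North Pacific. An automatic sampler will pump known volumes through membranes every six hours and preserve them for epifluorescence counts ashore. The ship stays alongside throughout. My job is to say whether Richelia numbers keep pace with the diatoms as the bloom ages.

I can trust those membranes for host numbers, but Richelia here may fluoresce red and be invisible on them, even with nearly all hosts occupied. So I need gentle live tows alongside the sampler. I'll count cells on glass, crush them lightly, and score trichomes with terminal heterocysts in either colour, using optics that pass red. Mean heterocysts per scored host, including empty hosts, times membrane hosts per litre gives heterocysts per litre. I'll have to repeat the tows throughout, since a change in that ratio is exactly what we're asking about.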